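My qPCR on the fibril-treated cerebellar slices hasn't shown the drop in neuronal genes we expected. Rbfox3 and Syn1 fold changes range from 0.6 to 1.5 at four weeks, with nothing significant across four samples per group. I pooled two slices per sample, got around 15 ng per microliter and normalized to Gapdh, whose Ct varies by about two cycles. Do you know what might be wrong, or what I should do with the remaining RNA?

My best bet is that the assay is too noisy to see a modest loss, so this result is inconclusive. Two cycles of Gapdh variation is about fourfold, while a 20% drop in a target is only a third of a cycle. I would rerun the remaining RNA with better references and additional markers.

These are the causes I would consider, likeliest first:

- Normalization may be unreliable. Gapdh could be tracking uneven input, degradation or the treatment itself. If other references shift with it, suspect input or quality. If it moves alone, drop it.
- Four samples of two slices leave little power, because cerebellar slices vary considerably in composition and survival.
- There may be little loss yet, especially in wild-type tissue. Cerebellum is relatively resistant to several kinds of seed, and aggregates can precede death by weeks or months. With RML prions, wild-type slices can take around five months to lose neurons, much like the live mouse, though your fibrils may run to a different schedule.
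- The markers may miss the affected cells. Both mainly report the abundant granule cells here, and Purkinje cells lack Rbfox3.

First, measure the RNA by Qubit, since NanoDrop is shaky at 15 ng per microliter, and check integrity on a TapeStation or Bioanalyzer if available. Reverse transcribe 100 ng of every sample in one batch, dilute about fivefold, and keep any spare RNA at minus 80. Include a no-RT control and check primer efficiency on pooled cDNA.

Normalize to the geometric mean of three references, such as Hprt, Ppia and Rpl13a, after confirming their stability. Repeat your two targets and add Calb1 or Pcp2 for Purkinje cells, Gabra6 for granule cells, and Gfap and Aif1 for glial responses, though culturing itself activates glia and may mask a change. Technical replicates should agree within about 0.3 cycles. Analyze delta Ct values and report confidence intervals.

If it stays flat, stain any sister slices for aggregates, NeuN and calbindin. Absent aggregates point to failed seeding, while aggregates with intact neurons argue for a later endpoint. Take the onset of neuron loss in animals with the same genotype and seed as a starting estimate, and check it with a pilot against age-matched controls. Next time, pool four to six matched slices, use six to eight animals split across treatments, and make cell counts your main measure of loss.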